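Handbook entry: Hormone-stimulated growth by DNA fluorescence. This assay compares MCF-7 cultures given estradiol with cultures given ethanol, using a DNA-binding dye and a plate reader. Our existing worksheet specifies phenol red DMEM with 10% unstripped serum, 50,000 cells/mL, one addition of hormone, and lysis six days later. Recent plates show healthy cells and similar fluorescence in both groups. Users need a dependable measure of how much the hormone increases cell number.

The telling detail is that a fairly dense culture spends six days in one batch of medium. Secreted factors, still unidentified, accumulate and drive growth while suppressing the estradiol response. Receptor saturation is less likely, since the serum contributes only about 7 pM estradiol and phenol red has little effect.

1. Seed near 10,000 cells/mL, or 1,000 cells per 100 µL well, and allow overnight attachment. Fewer cells condition the medium more slowly.
2. Make 1 nM estradiol by adding 5 µL of 1 µM stock to 5 mL of fresh, warm medium. Give controls equal ethanol so that only the hormone differs.
3. Aspirate essentially all the seeding medium and immediately pipette 100 µL of treatment down the wall. Handle a few wells at once to prevent drying.
4. **Replace the whole volume every 24 hours, including in controls.** This step matters most. Re-dosing, increasing the concentration or adding volume removes none of the secreted material.
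5. Before adopting the assay, run changed and unchanged wells at two densities, lysing separate plates on days three and six. Choose conditions that keep the cells responsive and subconfluent, because an early response can fade.
6. Report (treated − blank)/(vehicle − blank). Each density, schedule and day needs its own vehicle, because replacement tends to slow control growth. Inspect the wells so that detached cells are not mistaken for slower growth.
7. To check the cause, include one-fifth volume of filtered three-day conditioned medium at each change, with fresh medium for comparison. Suppression points to secreted factors.
8. Verify the result by counting cells. Support comes from one laboratory and few lines, and the gain varies among subclones. Small wells, DNA dyes and six-day runs all need local validation.

Use stripped serum when estrogen deprivation is required. Validate antiestrogen assays separately, because sparse seeding and replacement weaken inhibition by fulvestrant.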